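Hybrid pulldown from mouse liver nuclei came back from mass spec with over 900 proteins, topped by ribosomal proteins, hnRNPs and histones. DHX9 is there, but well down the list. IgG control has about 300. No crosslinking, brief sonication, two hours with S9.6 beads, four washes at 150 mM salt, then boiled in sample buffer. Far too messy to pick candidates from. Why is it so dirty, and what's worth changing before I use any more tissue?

Most likely you are pulling down ribonucleoprotein particles. S9.6 also binds double-stranded RNA, including structured rRNA, and your protocol has nothing to remove it. That fits the ribosomal proteins and hnRNPs, while the histones suggest long chromatin fragments. Mild washes and boiling then add bead background.

I would change these things, in this order:

- Remove the competing RNA. Treat the extract with RNase T1 and RNase III, which spare hybrids, supplying magnesium for RNase III. A low dose of RNase A is cheaper, but needs titrating because it attacks hybrids at low salt.

- Shorten the chromatin. Sonicate to about 200 to 500 bp, check the size on a gel, and spin at 16,000 g for 10 minutes. Some histones will remain, since they flank real R-loops.

- Clean up the nuclei. Liver is packed with rough ER, so use a sucrose cushion and a mild detergent wash to strip attached ribosomes.

- Reduce bead background. Preclear for an hour, include two washes at 250 to 300 mM salt with 0.1% NP-40, and move the beads to a fresh tube for the last wash. Eluting with benzonase instead of boiling leaves most antibody and bead binders behind.

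The most useful addition is an RNase H-treated half of each extract, because IgG cannot reveal what S9.6 captures through other RNA. Confirm the digestion by dot blot. If it works poorly in extract, compete with excess synthetic hybrid instead.

Before using more tissue, pilot this on leftover nuclei or a mouse cell line. Compare untreated, T1 plus III, and T1 plus III plus RNase H, then blot for DHX9, a ribosomal protein and H3. You want ribosomal signal to fall with the first treatment and DHX9 to fall when RNase H is added.

For the real run, use at least three biological replicates and rank by RNase H sensitivity. Raw abundance favours ribosomes and histones, so DHX9's low position is not itself worrying.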